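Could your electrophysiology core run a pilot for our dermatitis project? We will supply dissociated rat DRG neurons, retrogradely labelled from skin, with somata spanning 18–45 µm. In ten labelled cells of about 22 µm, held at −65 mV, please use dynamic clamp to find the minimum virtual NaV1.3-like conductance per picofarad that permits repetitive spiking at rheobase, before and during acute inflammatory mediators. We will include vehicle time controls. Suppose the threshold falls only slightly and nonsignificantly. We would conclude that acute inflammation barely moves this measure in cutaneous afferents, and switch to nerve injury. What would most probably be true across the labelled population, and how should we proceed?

The pilot is technically feasible. Retrograde labelling establishes skin innervation, vehicle controls cover rundown, and paired measurements reduce variation between cells. Expressing conductance per picofarad corrects for membrane area, but it does not make different neuronal types equivalent.

The main narrowing occurs when a population spanning 18–45 µm is reduced to ten cells of about 22 µm. These will mostly be C-fibre neurons, while the larger, mostly myelinated afferents are left out. Small nociceptors seem the natural place to look for inflammatory effects, but this assay measures something specific, namely how much added sodium conductance overcomes the currents that prevent repetitive firing near threshold.

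In small cells, spiking relies heavily on NaV1.8, which activates at relatively depolarised voltages. Mediators can enhance that current and lower rheobase without greatly changing the NaV1.3-like conductance required, particularly as rheobase is reset for each condition. Any cells that already fire repetitively have no room to show a fall. Larger neurons typically fire once at stimulus onset because low-threshold potassium currents oppose further spikes, and that is the very balance the virtual conductance tests. Many of these neurons also respond to inflammatory mediators, so reduced potassium current or increased subthreshold inward current could lower their requirement appreciably.

The most probable picture is therefore a size-dependent effect, with little movement in the smallest cells and a clearer fall in medium and large ones. This is a mechanistic expectation held with moderate confidence. In either case, a nonsignificant result from ten small cells could not establish a negligible effect across cutaneous afferents.

The pilot should proceed with sampling stratified across the labelled range, using about ten cells each in small, medium and large groups and estimating the paired change with a confidence interval for each. The switch to nerve injury should wait until those intervals exclude a meaningful fall.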